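A pharmacologist would assume that if nerves lacking two ion channels still respond to lidocaine, the channels don't matter. Yet release of the peptide CGRP needs both at 10 mM. At 30 mM another mechanism, drawing partly on stored calcium, drives release without them.

I read something similar about worms. Knocking down a gene can leave the pouch where eggs are fertilized emptying normally in crawling animals, though it often fails in immobilized ones. Possibly body movement pushes the embryos through. In both cases, an endpoint that can be reached another way would conceal a real dependence.

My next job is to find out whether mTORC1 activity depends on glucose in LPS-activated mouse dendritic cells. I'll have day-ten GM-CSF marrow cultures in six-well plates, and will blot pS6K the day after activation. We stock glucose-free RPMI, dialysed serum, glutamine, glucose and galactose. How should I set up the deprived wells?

I'll be removing one supply and reading a signal that responds to energy from any source. If my treatment brings a second source into use, the signal will hold and the first will seem irrelevant.

Glycolysis corresponds to the channels or the pouch's own squeeze, and respiration to the calcium stores or the crawling. Galactose would be the tempting choice, but in it these cells stop making the nitric oxide that blocks their respiration. The energy sensor AMPK stays off, mTORC1 stays on, and I would wrongly write "glucose-independent". As with strong lidocaine, my own treatment would have opened the bypass, so I can simply avoid opening it.

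Replacing glucose with galactose is not equivalent to lowering it. I'll activate for 8 hours in normal medium, wash, and switch to 10, 2, 1 or 0 mM glucose with dialysed serum and no other sugar. About 20 hours later I'll check viability and look for the AMPK marker pACC rising as pS6K falls, with 20 nM rapamycin defining "off".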